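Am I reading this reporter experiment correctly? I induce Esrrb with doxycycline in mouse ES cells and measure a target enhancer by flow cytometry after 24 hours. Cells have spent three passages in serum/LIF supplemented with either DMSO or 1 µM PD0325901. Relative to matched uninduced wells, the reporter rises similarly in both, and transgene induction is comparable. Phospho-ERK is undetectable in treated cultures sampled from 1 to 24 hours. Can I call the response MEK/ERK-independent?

Yes. This reasoning becomes unsafe in 2i, where CHIR99021 allows phospho-ERK to return from around 8 hours after feeding despite the MEK inhibitor. That is the likely reason Nanog autorepression survives 2i although PD0325901 alone abolishes it.

Your medium contains no CHIR99021, and PD0325901 in serum/LIF normally holds ERK down for a full day. Experience differs across labs, which makes checking your own cells worthwhile, but your time course already does that. Report the response as independent of MEK/ERK under these conditions, and show the blot beside the flow data.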